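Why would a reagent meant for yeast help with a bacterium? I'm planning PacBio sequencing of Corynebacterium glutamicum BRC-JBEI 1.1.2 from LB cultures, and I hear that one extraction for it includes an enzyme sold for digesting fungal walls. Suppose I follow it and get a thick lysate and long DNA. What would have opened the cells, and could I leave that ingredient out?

The recipe works, but its mechanism is unsettled. Zymolyase in a warm buffer of three detergents and DTT releases DNA from your isolate that is good enough for a single-scaffold assembly. You are right that the bacterium lacks the enzyme's advertised substrate, yeast β-1,3-glucan.

One possible explanation is that commercial Zymolyase also contains protease, which could help the detergents get through the envelope. It is also possible that the buffer and heat do nearly everything. A thick lysate wouldn't distinguish these, so it wouldn't show that the enzyme is required. Nor should you assume that a purified glucanase would be equivalent.

Here is the whole procedure.

1. Grow 25 ml overnight in LB to saturation and centrifuge it.
2. Prepare a buffer of 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80, 250 mM NaCl, 2 mM EDTA, 5 mM DTT and 1 mg/ml RNase A.
3. Suspend the cells in 2 ml of it with 30 units of Zymolyase 100T. You need no lysozyme, proteinase K or beads.
4. Keep the tube at 50°C for 30 minutes.
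5. Move it to 37°C for 3 hours, mix from time to time and watch for it to turn viscous.
6. Extract with phenol:chloroform:isoamyl alcohol, then bring down the DNA with isopropanol.

As a ballpark, you should get 20 kb fragments. Physical disruption can take you below 10 kb, and other detergent procedures may release little DNA.

To see whether you can omit the enzyme, divide one culture into three equal portions and process them with active, boiled and no Zymolyase. Compare yields by fluorometry and sizes on a low-percentage gel, and drop it only if both controls match the active preparation. For the sample you are about to sequence, keep the Zymolyase in.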